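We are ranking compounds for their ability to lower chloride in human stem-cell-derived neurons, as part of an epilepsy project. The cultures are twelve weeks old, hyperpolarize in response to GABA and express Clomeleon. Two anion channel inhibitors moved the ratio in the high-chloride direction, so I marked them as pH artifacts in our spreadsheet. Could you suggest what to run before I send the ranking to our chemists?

Reopen those two entries. An inhibitor that depolarizes neurons can load them with chloride through the pathways it spares, which would work against your therapeutic aim.

First, retest both in about 8 mM external chloride, substituting gluconate and monitoring pH, which the swap can disturb. An abolished rise favors true entry, whereas a remaining one suggests acidification or optical interference. Second, measure each compound's effect in current clamp. Even 10 mV of depolarization raises equilibrium chloride by roughly half. Support for this mechanism is limited, so confirm it by imaging under voltage clamp.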